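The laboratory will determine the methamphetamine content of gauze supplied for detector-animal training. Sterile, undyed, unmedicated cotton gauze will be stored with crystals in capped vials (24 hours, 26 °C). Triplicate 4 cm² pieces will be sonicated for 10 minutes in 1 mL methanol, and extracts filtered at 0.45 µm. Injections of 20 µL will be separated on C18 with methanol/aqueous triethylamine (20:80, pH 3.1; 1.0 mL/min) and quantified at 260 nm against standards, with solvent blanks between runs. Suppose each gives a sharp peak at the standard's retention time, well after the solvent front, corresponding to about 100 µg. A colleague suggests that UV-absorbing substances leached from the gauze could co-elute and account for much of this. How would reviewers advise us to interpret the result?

I'll start by following the methamphetamine. It spends a day at 26 °C in a closed vial, reaching the fibres as fine particles or vapour depending on its form and contact with the gauze. It then has ten minutes in methanol, where it is stable and very soluble, before passing through a filter. A little might stay on the cotton or membrane, but I would expect a modest loss, and that would lower the result. At pH 3.1 it travels through the column as a cation, with triethylamine limiting tailing, and emerges well after the unretained material.

What could accompany it from the gauze? The colleague has a fair starting point, because methamphetamine absorbs weakly at 260 nm and solvent blanks do not test the cotton. Roughly a few micrograms of a strong absorber could imitate much of a 100 µg result. However, this is undyed, unmedicated medical cotton, which is essentially scoured cellulose. Cellulose does not dissolve in methanol, residual salts and sugars absorb little and leave near the solvent front, and waxes would be strongly retained in only 20% methanol.

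For the objection to hold, a piece weighing perhaps tens of milligrams would have to release micrograms of one strongly absorbing compound that also forms a sharp peak at precisely the standard's retention time. I have no likely candidate in this material, whereas the gauze has just spent a day with an abundant source of the compound that does elute there. An extract of unexposed gauze would be a cheap way to document this, and I would expect it to show nothing significant at that position.

I would expect reviewers to advise accepting the peak as methamphetamine and reporting about 100 µg extractable per piece, or 25 µg/cm². Gauze leachates are unlikely to account for much of it.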